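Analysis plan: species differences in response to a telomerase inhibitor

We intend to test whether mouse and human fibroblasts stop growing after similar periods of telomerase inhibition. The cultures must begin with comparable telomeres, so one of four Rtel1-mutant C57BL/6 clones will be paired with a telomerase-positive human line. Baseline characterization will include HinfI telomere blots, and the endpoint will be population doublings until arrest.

Mean HinfI fragment length in such mouse cells can overstate median repeat length by roughly 10 kb. Mouse and human lanes can thus agree while the mouse repeats are far shorter, a mismatch so far known in just one pairing of lines. Unequal starting lengths could then masquerade as a species difference in drug sensitivity.

We will therefore measure all five lines by NanoTelSeq long-read sequencing, reserving blots for substantial shortening within each line during treatment. The clone whose sequenced median best matches the human median will enter the study.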